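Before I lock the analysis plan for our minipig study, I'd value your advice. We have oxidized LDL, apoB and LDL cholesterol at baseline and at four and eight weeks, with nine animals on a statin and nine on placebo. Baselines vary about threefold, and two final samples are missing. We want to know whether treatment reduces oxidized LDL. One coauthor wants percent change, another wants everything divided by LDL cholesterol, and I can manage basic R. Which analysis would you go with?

I'd analyze log oxidized LDL in a mixed model adjusted for baseline, with the week eight treatment difference as the primary result. Logs suit your threefold spread, and the model retains the two incomplete animals.

Use one row per animal per follow-up visit, with week as a factor and placebo as the first treatment level. Load lmerTest and emmeans, then run:

`fit <- lmer(log(oxldl) ~ week * (log(baseline) + treatment) + (1 | pig), data = d)`

`confint(pairs(emmeans(fit, ~ treatment | week, type = "response"), reverse = TRUE))`

A ratio of 0.80 means 20% lower than placebo, which gives your first coauthor a percentage. Individual percent changes are less efficient and handle baseline imbalance poorly.

Dividing by LDL cholesterol answers a different question and could hide a real reduction if both fall together. Make oxidized LDL per apoB secondary, since apoB better reflects particle number, and report apoB and LDL cholesterol separately.

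Don't carry week four values forward. Record why the samples are missing, because the model assumes missingness is unrelated to the unseen values, given the observed data. Prespecify a baseline-adjusted regression of the sixteen week eight results as your sensitivity check and fallback if the model won't fit.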